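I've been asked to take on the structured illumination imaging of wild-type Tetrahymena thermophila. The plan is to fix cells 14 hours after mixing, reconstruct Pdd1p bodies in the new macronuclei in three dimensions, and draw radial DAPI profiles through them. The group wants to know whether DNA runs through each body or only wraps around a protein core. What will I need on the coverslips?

The choice of DNA label matters more than the resolution. These bodies are DAPI-poor at 14 hours even though they hold DNA. A dip in my profile could therefore tempt me to draw a DNA-free core, and sharper optics would only make that drawing more persuasive.

I need an anti-DNA antibody, which gives an intense signal in the bodies. I'll define their boundaries with Pdd1p and plot antibody and DAPI profiles, each normalized to the surrounding nucleus. One coverslip will get DNase and another will get no anti-DNA antibody. If either retains signal, I'll sort that out before reconstructing anything. A parallel coverslip with a Cy3-labeled Tlr1 probe, followed by Pdd1p staining, will show where one eliminated element sits.

I can't present the curves as DNA density, since neither label is validated for that here and the antibody might respond especially well to exposed DNA. I'll label the axis as relative staining and book the microscope once the antibody controls are clean.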